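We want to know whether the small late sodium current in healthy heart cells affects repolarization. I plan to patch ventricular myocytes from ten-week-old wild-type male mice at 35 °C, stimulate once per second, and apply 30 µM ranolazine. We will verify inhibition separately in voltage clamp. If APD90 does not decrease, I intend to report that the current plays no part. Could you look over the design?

A quick report from this design would dismiss late current on evidence that cannot exclude it. Your voltage clamp will show inhibition, yet 30 µM ranolazine prolongs APD90 in these cells, even with IKr negligible. That failure to shorten leaves your question unanswered.

Change the drug to 10 µM eleclazine, which is more selective and does shorten APD90 in healthy mouse myocytes under your conditions. Take a stable baseline, record through the exposure, and work out each cell's percentage change. Set those values against vehicle recordings with identical timing.

Next, repeat the experiment using a structurally unrelated selective blocker. Basal late current may well influence normal repolarization, but eleclazine could be working through something else, and a second compound helps separate those possibilities. If you later add a disease model, keep treating wild-type cells alongside it, since both can shorten to a similar degree.

Start with eleclazine, and report a contribution from late current if the second blocker shortens APD90 too.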